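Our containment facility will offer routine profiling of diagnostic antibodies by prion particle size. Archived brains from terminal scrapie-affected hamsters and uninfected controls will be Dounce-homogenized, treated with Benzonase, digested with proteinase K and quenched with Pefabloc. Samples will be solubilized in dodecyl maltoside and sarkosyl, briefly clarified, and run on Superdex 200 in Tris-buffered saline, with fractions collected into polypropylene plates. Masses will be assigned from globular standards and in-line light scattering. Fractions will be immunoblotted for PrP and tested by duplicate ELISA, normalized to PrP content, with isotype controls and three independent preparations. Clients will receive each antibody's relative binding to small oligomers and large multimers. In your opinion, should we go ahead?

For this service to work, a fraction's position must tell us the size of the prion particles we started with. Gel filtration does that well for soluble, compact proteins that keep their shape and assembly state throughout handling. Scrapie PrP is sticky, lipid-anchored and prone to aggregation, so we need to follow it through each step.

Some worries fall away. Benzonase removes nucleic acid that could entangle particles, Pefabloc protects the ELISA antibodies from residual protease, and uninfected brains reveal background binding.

Digestion restricts the profile to protease-resistant cores, which is acceptable if clients are told. But what happens when those cores pass from a detergent-rich sample into plain saline? Large particles begin by outrunning the micelles that keep them soluble, so they may stick to the resin. The trailing micelles could then lift them off and carry them out at the position of a modest globular protein. We would label large multimers as small oligomers.

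Would light scattering correct us? It measures everything in the detector, and abundant micelles could swamp a trace of PrP and return a reassuringly small mass. Normalization and repeat preparations would leave the wrong label intact, so the reported antibody preference might have nothing to do with size. Labs obtain differing sizes for prions, and this may not affect every preparation, so we need to test our own.

We should not launch until two checks are done. First, sediment the load and the supposed oligomer fractions through velocity gradients with size standards, where true small oligomers will remain near the top. Second, inject detergent alone at the sample's concentration to see whether it reproduces the scattering peak. Until sedimentation supports the size labels, we should identify fractions only by elution volume.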